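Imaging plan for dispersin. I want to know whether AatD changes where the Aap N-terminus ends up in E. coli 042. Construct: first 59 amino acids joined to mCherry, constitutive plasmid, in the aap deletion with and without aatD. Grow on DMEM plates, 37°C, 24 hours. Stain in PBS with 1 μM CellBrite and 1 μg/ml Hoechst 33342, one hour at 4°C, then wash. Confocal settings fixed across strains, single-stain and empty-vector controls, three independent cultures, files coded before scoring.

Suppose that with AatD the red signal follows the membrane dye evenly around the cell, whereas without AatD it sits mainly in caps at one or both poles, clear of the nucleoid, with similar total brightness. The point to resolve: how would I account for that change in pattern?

The obvious reading is that AatD makes the Aap N-terminus associate with the membrane. The first 59 residues include the signal peptide, so the fusion should reach the periplasm in both strains, and mCherry folds and fluoresces well there. AatD is related to lipoprotein N-acyltransferases, which suggests a mechanism: adding a lipid to the processed N-terminus would anchor the fusion and spread it around the cell outline. Without that anchor, it would remain soluble and collect where the periplasm is roomiest. That is often at the poles, particularly when the inner membrane retracts slightly during handling in buffer. Similar total brightness favours redistribution over a large change in abundance.

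Could mCherry itself be responsible for the caps? Fluorescent fusions can aggregate or pool at poles, so the caps should not be taken as evidence of a polar targeting signal in Aap. However, for the tag to explain the difference between strains, it would have to behave differently in them for some reason unrelated to the Aap segment. Both carry the same construct, give similar total signal and undergo the same staining. A tag that forced the protein to the poles would also do so with AatD present, and there the outline is even. Any tendency of the free fusion to pool at the poles simply makes the loss of membrane attachment easier to see.

Score the fraction of cells with peripheral or polar signal, together with the pole-to-sidewall intensity ratio, treating the three cultures as the replicates. Describe the location as membrane-associated, since confocal imaging cannot separate the two membranes, and present lipidation as the likely mechanism, since the images do not measure it.

The straightforward reading holds. AatD changes where the Aap N-terminus ends up, keeping it distributed along the membrane, and without AatD the untethered fusion most likely pools in the polar periplasm.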